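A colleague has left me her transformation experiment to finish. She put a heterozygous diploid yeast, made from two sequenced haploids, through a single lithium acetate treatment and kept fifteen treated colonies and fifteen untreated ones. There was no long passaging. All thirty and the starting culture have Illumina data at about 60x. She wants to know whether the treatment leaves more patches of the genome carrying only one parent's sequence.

These patches can reach my spreadsheet by two routes. A cell may repair DNA by copying the homolog, or the software may overlook an allele that is still there. The second route can hit a few adjacent SNPs together, since they sit on the same reads, and careful alignment doesn't fully prevent it. After so little growth I expect few real changes, so miscalls could swamp any treatment effect. The controls will show background, but can't tell me which patches exist.

I'll compare the groups using only unmerged runs of ten SNPs or more, after checking coverage for deletions. Anything smaller, above all two or three SNPs, stays uncounted without separate confirmation.

I can't assume that ten transfers to our pipeline, as the evidence behind it is modest. Several colonies from each group need sporulating, with every spore of one tetrad sequenced per colony. I'll sort patches by marker count and set the boundary just above the largest that fails to segregate 4:0. I should also warn her that an effect confined to tiny conversions could go unseen.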